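Dear student,

Seeing blisters on BeHAPe cells, a human line used for electrical recording, you might assume that they always look that way. In fact, pipetting and fresh medium promote the blisters, which hinder an electrode from sealing. The fragility probably comes from a stray mutation, but handling brings it out.

Likewise, primary blood vessel cells can seem poor at expressing introduced genes. They probably sense the incoming DNA and suppress it, and a day's inhibition of their immune signalling improves expression. Both apparent traits are partly reactions to the experimenter.

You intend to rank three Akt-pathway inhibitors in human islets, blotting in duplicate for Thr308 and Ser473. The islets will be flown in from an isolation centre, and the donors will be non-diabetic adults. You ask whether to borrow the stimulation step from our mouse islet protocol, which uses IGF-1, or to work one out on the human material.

Your cells, too, will have endured a good deal before the experiment begins, and reactions to rough treatment can hold down ordinary functions. Here enzymes and freight replace the pipette and the plasmid. With little Akt activation to inhibit, all three compounds could look useless, so work the step out on human islets.

Even from non-diabetic donors, these can answer poorly to insulin or IGF-1. Chronic mTOR/S6K1 activity, perhaps a legacy of isolation and shipping, blocks the relay below the receptor. Gentler pipetting can't undo the journey, so the vessel cells are your better guide: quiet the interfering pathway.

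Rest the islets overnight, then give 100 ng/mL IGF-1 together with the sensitizer MSDC-0160 for 90 minutes, trying 10, 20 and 50 µM. Not every laboratory sees this resistance, so run vehicle and both single agents alongside. Phospho-S6, a marker of mTOR activity, should fall while both Akt sites rise. Unless IGF-1 suffices reproducibly, rank your inhibitors against the lowest effective combination.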